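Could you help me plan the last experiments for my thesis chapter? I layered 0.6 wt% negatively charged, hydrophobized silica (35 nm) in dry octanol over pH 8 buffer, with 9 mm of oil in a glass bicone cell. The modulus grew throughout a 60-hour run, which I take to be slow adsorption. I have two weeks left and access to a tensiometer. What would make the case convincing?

Spend the first week finding out whether water makes your silica sink. Octanol takes up water, which appears to destabilize such particles. They can then pile onto a negative interface that repels them, and the modulus keeps growing. Do not count on a presaturated rerun, because it may simply start the pile sooner.

Fill glass vials with 9 mm of dispersion in dry, partly wet and saturated octanol, plus dry octanol over buffer. Monitor haze and supernatant concentration for 60 hours. Multiply the mass concentration lost by the oil depth, then divide by 0.6 times particle density times diameter, to estimate deposited monolayers. Even a few percent lost means tens of layers. If water promotes settling, keep only dry-start data from before appreciable deposition. The evidence for this mechanism is indirect, so let your vials set the cutoff.

In week two, measure pendant drop tension against particle-free blanks at several pH values, ideally including positive silica as a control. A decrease supports adsorption if impurities are excluded. Unchanged tension cannot exclude sparse adsorption, but together with haze and your curve, it should be written up as probable sedimentation.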